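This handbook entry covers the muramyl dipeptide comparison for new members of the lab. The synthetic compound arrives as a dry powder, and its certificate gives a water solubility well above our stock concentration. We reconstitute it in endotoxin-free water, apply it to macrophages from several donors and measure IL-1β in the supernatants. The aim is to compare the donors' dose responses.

1. Keep using water, because this compound dissolves fully. Hydrophobic peptides such as candidalysin can instead leave microparticles that mask potency and may trigger NLRP3. Those need neat DMSO first, a particle check and, for candidalysin, doses around 1 µM and below. Labs disagree on that effect, so verify it if you use one.
2. Dilute one stock serially in medium, so that all donors receive identical doses.
3. Match priming, timing and water controls, so that differences reflect the cells.
4. Measure IL-1β and LDH, and compare the curves as usual, because no undissolved material distorts the dose.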